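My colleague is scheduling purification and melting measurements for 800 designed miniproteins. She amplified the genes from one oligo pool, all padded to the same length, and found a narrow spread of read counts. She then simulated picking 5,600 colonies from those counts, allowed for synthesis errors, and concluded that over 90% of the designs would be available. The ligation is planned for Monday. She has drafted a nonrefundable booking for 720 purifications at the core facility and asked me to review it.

The booking should wait. Her simulation assumes that the proportions in the PCR tube survive ligation, transformation and plating. Those steps can distort abundances severely even when every insert has the same length and ends. Her figure is a best case and could be roughly 10 to 45 percentage points too high. Evidence for that range is thin, and some pools clone evenly, so she needs to measure her own.

She should plate many more independent transformants than she will pick, reserve some plates, and scrape others holding well over 5,600 colonies. Sequencing the scraped plasmids with minimal PCR gives each design's frequency, p. Individually sequenced pilot colonies give the pure, readable fraction, u, and the perfect fraction among those, q. The number of proteins to expect is the sum of 1 − (1 − u·p·q)^5600 over all 800 designs, with unseen designs contributing zero.

If that falls well short of 720, she should schedule recloning or a smaller resynthesis, since further picks would mostly return designs she already has. If the facility needs a commitment today, she should reserve about 400 purifications.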